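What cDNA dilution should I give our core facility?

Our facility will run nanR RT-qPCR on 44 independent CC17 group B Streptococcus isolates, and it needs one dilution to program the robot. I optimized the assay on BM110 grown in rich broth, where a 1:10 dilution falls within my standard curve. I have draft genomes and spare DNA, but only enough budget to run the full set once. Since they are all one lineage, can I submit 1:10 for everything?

Hold off until you have tested a more typical isolate, because BM110 sits at the low end for this transcript.

Around 91% of CC17 isolates have the restriction-modification system SagCOH1II. It destroys incoming DNA, and its methylation upstream of nanR boosts transcription. BM110 is missing the system, which makes it convenient to transform and leaves nanR at the level of a deletion mutant. A shared core genome does not protect you from this difference.

1. Search your drafts for complete, uninterrupted SagCOH1II coding sequences, with BM110 as the negative comparison. Resolve doubtful assemblies by PCR.
2. Check activity by digesting your spare DNA with an enzyme that this methylation blocks. Carrier DNA should survive, while BM110 DNA should be cut.
3. Confirm that the recognition motif is present just upstream of nanR. Methylation-aware sequencing can show that it is modified, if you need that assurance.
4. Plan for the majority. The expected carrier count is n × p, so 44 × 0.91 gives about 40 samples above the strain you optimized on.
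5. Run a cDNA dilution series on one confirmed carrier and BM110, harvested at the same growth phase. This step decides your answer, because knowing the direction does not give you a dilution. At full efficiency, an F-fold increase brings Cq forward by log2(F) cycles, so each doubling moves it one cycle. Choose a dilution that keeps both strains, and your normalization genes, comfortably within the linear range. If none does, ask for two batches.
6. Reserve wells for both controls on each plate. Compare normalized values by carrier status, counting each isolate once. If noncarriers fail to group with BM110, investigate another cause.

The mechanism has been established in only one genetic background, so use the pilot to check it in your material. You may find that 1:10 works, but BM110 alone cannot tell you.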